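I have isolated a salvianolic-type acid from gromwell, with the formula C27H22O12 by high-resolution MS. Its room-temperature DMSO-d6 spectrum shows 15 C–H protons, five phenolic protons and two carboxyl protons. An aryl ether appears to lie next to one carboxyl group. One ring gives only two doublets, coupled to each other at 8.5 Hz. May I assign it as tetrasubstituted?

Yes, you may. Acids of this family can lose C–H signals to broadening in DMSO-d6, making a ring look too substituted, but that leaves hydrogens unaccounted for and often a coupling without a partner. Your 15 carbon-bound and seven exchangeable protons supply all 22 in the formula, so there is nothing for added D2O or warming to recover. Assign the ring as tetrasubstituted, with its two protons ortho to each other. Then place the substituents and join the units using your usual room-temperature HSQC and HMBC.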